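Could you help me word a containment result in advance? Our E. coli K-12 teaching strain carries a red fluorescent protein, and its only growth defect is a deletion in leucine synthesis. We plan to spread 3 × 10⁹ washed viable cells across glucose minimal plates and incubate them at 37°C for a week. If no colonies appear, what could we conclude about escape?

Empty plates show the absence of a response, which can mislead when responding takes more than the event of interest. Certain mouse neurons can be activated enough to drive feeding, for instance, without showing the usual marker c-fos. The bacterial version arises in strains starved of a wall precursor, whose escapees probably burst on ordinary agar, so that osmoprotective plates recover more.

For that to happen, the safeguard must leave escapees with defective walls. Yours restricts leucine, which is needed for protein and is not a building block of the wall. Wall synthesis is intact, so your standard plates are appropriate. With no colonies, divide three by the viable cells plated, and report an escape frequency below 10⁻⁹, at 95% confidence, under those plating conditions.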